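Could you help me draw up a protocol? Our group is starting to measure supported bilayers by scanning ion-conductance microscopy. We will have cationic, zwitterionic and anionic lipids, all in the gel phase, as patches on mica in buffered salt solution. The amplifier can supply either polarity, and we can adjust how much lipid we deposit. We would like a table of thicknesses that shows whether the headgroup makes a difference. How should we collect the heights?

A quick table could show headgroup differences of several nanometres that are not thickness differences at all. Each lipid differs in charge from mica, which makes its apparent height depend on bias. Averaging polarities leaves a large error: bilayers about 5 nm thick average near 9 nm for DPTAP or DPPE and near 3 nm for DPPG. This is probably because the pipette stands farthest from a nearly neutral surface and closer to a charged one of either sign.

Here is how I would proceed.

1. Prepare samples with some exposed mica and, if possible, some second bilayers lying on the first.
2. For each lipid, scan one edge at +100, −100 and again +100 mV, pipette relative to bath. Wait 2–5 minutes after each switch.
3. Compare the steps. If only the step from mica changes and then recovers, that indicates the artifact. If it fails to recover, look for drift or sample change. Similar values do not establish thickness, as both can be low.
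4. Read thickness between stacked layers of the same lipid, where the offset cancels. For DPTAP, this step is independent of bias and agrees with atomic force microscopy (AFM).
5. Without stacks, or for height above the mica itself, use AFM in the imaging buffer at about 100 pN to limit deformation. Compare with the expected molecular height, since AFM also responds to charge.
6. If the artifact appears and neither route is available, first try simulating the standoffs for your pipette and effective surface charges. Subtract the lipid-minus-mica standoff difference from the apparent height, and call the result an estimate until checked against a known thickness.

An uncorrected +100 mV scan comes within about 1 nm for DPTAP, DPPE and DPPG on mica, but check other lipids first. Since your headgroup differences could be smaller than that, build the table from stacked steps or AFM.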